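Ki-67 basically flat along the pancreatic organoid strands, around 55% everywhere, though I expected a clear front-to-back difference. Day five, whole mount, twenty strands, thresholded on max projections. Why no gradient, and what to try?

Most likely Ki-67 is too blunt for the difference you expect. It marks cells through most of the cycle and takes time to disappear after they leave it, so a cell cycling every 20 hours and one cycling every 40 can both score positive. Cells that recently moved into the strand also carry their Ki-67 with them. I'd switch to 10 µM EdU for two hours before fixation, keeping Ki-67 as a co-stain and adding phospho-histone H3 for mitoses.

The next suspect is the max projection. It merges nuclei at different depths, particularly at the thicker base, and a single threshold discards intensity differences. Check this first, since it only takes an afternoon. Rescore five to ten strands slice by slice, or segment the DNA channel in 3D with Cellpose, and plot mean nuclear Ki-67 against position from the tip. Look at the first one or two cells separately, because broad bins would hide a leader effect. If both Ki-67 and the DNA stain fade with depth, compare nuclei at similar depths. If only Ki-67 fades in thick regions, extend the primary incubation to 48 hours at 4°C.

There may also be no gradient under these conditions. Rich organoid medium can keep cells cycling everywhere, and thin strands have good access to it along their length. In the EdU run, include day three alongside day five in case the difference is transient, and add wells with EGF and other mitogens reduced for the last 24 hours, checking that they still invade. Aim for about 50 strands from ten or more organoids in each of three experiments, since twenty strands will only reveal a large effect.

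If EdU shows a gradient and Ki-67 doesn't, the marker was the limitation, but divisions needn't follow EdU. Cells can replicate DNA at the rear and drift tipward in G2, opposing patterns that Ki-67 lumps together. This isn't seen everywhere, so check whether the ratio of G2 cells (cytoplasmic cyclin B1 without phospho-H3) to EdU-positive cells rises toward the tip. If Ki-67, EdU and mitoses are all flat with tight confidence intervals, I'd believe it and report that proliferation is distributed along the strands. Live imaging with a nuclear reporter would be worthwhile only if the markers disagree or you suspect that cells swapping positions are blurring a real difference.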